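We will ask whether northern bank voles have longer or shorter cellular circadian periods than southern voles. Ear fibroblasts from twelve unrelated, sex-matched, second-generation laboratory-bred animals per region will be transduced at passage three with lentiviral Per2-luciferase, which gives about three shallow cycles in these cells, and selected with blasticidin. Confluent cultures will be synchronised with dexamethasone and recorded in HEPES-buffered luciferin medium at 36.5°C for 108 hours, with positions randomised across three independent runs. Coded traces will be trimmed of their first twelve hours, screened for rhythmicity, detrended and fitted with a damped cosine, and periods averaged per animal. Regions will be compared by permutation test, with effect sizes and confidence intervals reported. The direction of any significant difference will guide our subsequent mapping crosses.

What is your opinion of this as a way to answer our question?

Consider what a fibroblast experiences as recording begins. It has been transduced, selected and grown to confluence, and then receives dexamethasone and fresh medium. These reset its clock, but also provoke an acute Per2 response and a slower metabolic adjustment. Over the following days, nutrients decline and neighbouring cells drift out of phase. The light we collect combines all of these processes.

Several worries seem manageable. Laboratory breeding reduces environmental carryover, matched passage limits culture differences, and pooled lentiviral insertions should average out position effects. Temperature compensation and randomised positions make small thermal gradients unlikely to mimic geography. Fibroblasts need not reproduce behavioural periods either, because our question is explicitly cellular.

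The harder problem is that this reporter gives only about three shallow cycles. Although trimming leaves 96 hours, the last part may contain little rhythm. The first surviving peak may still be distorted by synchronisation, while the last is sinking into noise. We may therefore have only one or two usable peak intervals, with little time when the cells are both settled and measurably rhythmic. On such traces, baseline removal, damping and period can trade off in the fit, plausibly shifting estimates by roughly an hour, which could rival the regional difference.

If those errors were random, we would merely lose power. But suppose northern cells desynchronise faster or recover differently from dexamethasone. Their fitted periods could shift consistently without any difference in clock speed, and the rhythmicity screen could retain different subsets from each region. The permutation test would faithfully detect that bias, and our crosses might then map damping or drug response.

Are we entitled to assume that any sensible estimator would find the same period? That feels safe because it nearly holds for strong rhythms, and a cosine fit uses every point. Yet it requires a repeating shape. With only three troughs, a distortion delaying the last by two hours adds an hour to their mean spacing, while other landmarks may move oppositely. Our shallow traces could therefore give significant differences in either direction, depending on the method.

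I would compare the cosine result with intervals between peaks, troughs, rising mean-crossings and falling mean-crossings, all over hours 24 to 96, testing each separately with Bonferroni correction. If directions agree, we plan the crosses accordingly. If significant effects conflict, we report the direction as unresolved.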